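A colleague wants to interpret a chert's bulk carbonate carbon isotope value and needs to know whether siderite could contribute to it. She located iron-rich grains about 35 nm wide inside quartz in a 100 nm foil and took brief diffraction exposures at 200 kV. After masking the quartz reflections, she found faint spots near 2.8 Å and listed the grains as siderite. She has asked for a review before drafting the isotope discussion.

The assignment cannot yet support that discussion. Electrons scattered by both grain and host produce spots at sums and differences of their reciprocal lattice vectors. These escape a quartz mask and can imitate a siderite spacing.

She should repeat the measurement after deliberately making the quartz amorphous, which happens before siderite loses its structure. First she should calibrate on untouched quartz, finish any texture or valence work, and save a reference pattern. Next she should spread an ordinary imaging beam over the whole selected area, tightening it slowly if needed but stopping short of full focus. Once the quartz spots become a diffuse ring near 4 Å, their double diffraction is gone too.

Sharp spots that have held their positions at unchanged tilt can then be indexed. Across several grains, she needs 3.59, 2.79, 2.35 and 1.73 Å, with consistent angles and X-ray spectra. Newly appearing 2.97 and 2.53 Å reflections would suggest beam-made magnetite.

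No safe dose has been established, so she should confirm on a dispensable grain that it outlasts its host.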